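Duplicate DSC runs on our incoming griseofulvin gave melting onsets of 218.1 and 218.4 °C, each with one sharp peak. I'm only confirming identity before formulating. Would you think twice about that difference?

I wouldn't. A 0.3 °C difference is ordinary scatter between DSC preparations, easily explained by how the powder sits in the pan and contacts its base. Both onsets fit griseofulvin's expected melting range of roughly 217 to 221 °C, and one sharp peak is what you'd expect from the crystalline drug.

Record both values with the heating rate, check them against your specification or the supplier's certificate, and carry on formulating. The certificate may quote a capillary range or peak temperature, which can be a little higher than your onset. If this is formal GMP release, you'll also need the specified identity test, usually an IR match to a reference, but there's no reason for a third DSC run.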